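Lysine hydrochloride is added to stop glutaraldehyde from cross-linking a material further. Judged by colour formation, a large excess reacts more slowly than a moderate dose, probably because it brings salt with it. The final colour gives no warning.

Ultrasound is used to break bacteria open for cell-free protein production. Too much lowers the extract's activity, possibly by freeing interfering material, and the best preparation for one protein need not suit another.

In each case, forcing the step costs performance, and the wrong readout can mislead.

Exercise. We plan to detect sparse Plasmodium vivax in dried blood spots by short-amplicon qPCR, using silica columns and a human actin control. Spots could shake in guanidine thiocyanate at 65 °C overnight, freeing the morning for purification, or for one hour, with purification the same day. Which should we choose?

Solution. Overnight heating matches the surplus lysine or ultrasound, and actin is the potentially misleading readout. In the related P. falciparum, this treatment can erase a low-density parasite signal while human DNA recovery improves. The cause is unknown, so for P. vivax we can only suspect that infections would be missed.

Choose one hour, and purify immediately. Before accepting anything longer, compare both times on at least three matched low-density vivax spots each, with duplicate reactions. Judge by parasite Ct, since the host control may hide a loss. If the suspicion is right, overnight lysis should delay or abolish parasite amplification, with each extra cycle meaning roughly half the recovery.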